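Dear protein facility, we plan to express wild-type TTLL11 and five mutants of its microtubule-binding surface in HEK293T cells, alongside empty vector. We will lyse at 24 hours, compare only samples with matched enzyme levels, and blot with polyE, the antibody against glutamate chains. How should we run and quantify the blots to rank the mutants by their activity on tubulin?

Unequal expression is the usual worry, but your matched samples cover that. Our concern is that position alone would tell you which protein carries the signal. Whatever travels with a target gets counted as target, and can conceal its decline. In milk treated with a cross-linking enzyme, whey protein peaks can hold steady on a chromatogram while the unmodified proteins dwindle, probably because products emerge at the same place.

In your cells, TTLL11 also modifies an unidentified protein between α- and β-tubulin. PolyE detects it, and its signal persists when microtubule binding is weakened, so including it would rank defective mutants too high.

Please don't box the whole region or take the first band below α as β. Use a 10% gel with 74:1 acrylamide:bis, Tris at pH 9 and a tubulin-separating SDS such as Sigma L5750. Locate both tubulins with their own antibodies in a second channel. Divide β's polyE signal by total tubulin, subtract the empty-vector value, and scale to wild type corrected likewise. Add the binding mutant I594W, which should lose β signal while keeping the middle band.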